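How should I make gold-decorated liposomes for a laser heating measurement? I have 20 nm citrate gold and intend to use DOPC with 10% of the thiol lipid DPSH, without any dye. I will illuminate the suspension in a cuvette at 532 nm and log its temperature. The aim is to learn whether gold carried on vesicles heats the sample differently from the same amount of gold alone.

Establish attachment first, because free gold also heats. Related DOPC/DPSH vesicles containing anionic dye repel 12 nm citrate gold and bind it once made positive. Your materials differ, but DPSH itself carries negative charge, so plan for DOTAP and test whether you need it.

Stir a small unmodified batch with gold for 2 h. Compare its light scattering with that of each ingredient, using the Z-average, since the main peak can enlarge without binding. You want an increase over bare vesicles, polydispersity of about 0.2 at most and no free-gold peak, backed by a plasmon red shift.

If gold remains free, try 65% DOPC, 25% DOTAP and 10% DPSH by mass, extruded at 100 nm in 10 mM Tris. Keep the same ratio in both attempts, starting from 100 µL of 3 mg/mL lipid per 220 µL of roughly 1 mM gold atoms. Add a thiol-free version if you mean to report covalent bonding.

Keep plain mixing if the pilot passes. Otherwise, switch to DOTAP and repeat the checks before using the laser.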